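Detergent lysis is meant to make hantavirus samples safe to carry out of containment. Unheated SDS, a harsh detergent, strongly inactivates free virus, yet can leave infected cells infectious, possibly because the viscous lysate gives shelter. So what a treatment does to something in isolation may differ from what it does amid the usual biological company.

Now come over to the insect room.

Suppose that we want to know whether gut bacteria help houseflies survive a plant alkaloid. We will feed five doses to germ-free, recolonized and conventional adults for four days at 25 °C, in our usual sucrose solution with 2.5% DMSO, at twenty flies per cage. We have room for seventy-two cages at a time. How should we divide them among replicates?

Before counting cages, notice that a recipe for intact animals is going to stripped ones. Take away an organism's normal surroundings and it often becomes easier to harm. Our germ-free flies correspond to the free virus, and the solvent to the detergent, though no common mechanism is implied. If DMSO kills them, replication will only make us more confident in a false story about bacterial detoxification.

In houseflies this is a suspicion. In Drosophila, 2.5% DMSO alone can kill germ-free adults while conventional ones tolerate it, and nobody knows why. A solvent-free control would expose that without rescuing the dose curve. So design around 0.25% for everyone, using 400× stocks that dissolve fully. Spend your first cages on vehicle against solvent-free sucrose for all four days, in all three groups, since restored bacteria may not restore tolerance. With sexes separate, that gives six cages per combination. Allocate the alkaloid replicates once each pair of controls agrees.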